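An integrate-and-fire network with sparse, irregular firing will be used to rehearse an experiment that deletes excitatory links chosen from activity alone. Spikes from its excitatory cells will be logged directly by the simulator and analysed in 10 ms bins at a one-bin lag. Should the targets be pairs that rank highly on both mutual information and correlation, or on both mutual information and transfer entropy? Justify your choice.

Model answer: Spike-sorting errors are the usual worry, but directly logged spikes need no sorting.

What matters is whether the selection criteria reward anything besides the desired property, since two criteria with the same side preference will agree on the wrong cases. In brain imaging, similarly, an accuracy score that penalises blurring can favour an anatomically guided method merely because it blurs less.

Both information measures reward a spike that predicts silence. Their shared favourites can thus include many anticorrelated pairs, mostly unconnected. Deleting links that do not exist would change nothing, making excitation seem unimportant.

Choose the first option, because requiring positive correlation excludes those pairs. Multiply each mutual information score by the sign of its lagged correlation, drop the negatives, and rank the remainder. If the model's delays vary, avoid rejecting real links by first scanning lags in roughly 1 ms bins and signing at each cross-correlation peak. Check that untested combination against the simulator's wiring.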